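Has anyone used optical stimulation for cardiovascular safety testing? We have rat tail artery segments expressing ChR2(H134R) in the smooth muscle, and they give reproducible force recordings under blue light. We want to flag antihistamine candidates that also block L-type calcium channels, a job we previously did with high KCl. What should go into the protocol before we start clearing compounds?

Set your irradiance from two light-response curves, one in vehicle and one in 1 µM nifedipine, and stay where nifedipine wipes out contraction. Otherwise you risk clearing a real blocker. Brightly lit arteries can develop almost full force with their L-type channels blocked, seemingly because ChR2 supplies the calcium itself.

Put your power meter at the tissue position and cover roughly 0.01 to 7 mW/mm², using neutral density filters if the low end is unstable. Include plenty of points under 0.2, and allow seven minutes per exposure. Check the nifedipine against your old KCl stimulus too.

Fit a sigmoid to each curve and divide blocked force by vehicle force. Your upper limit is the last intensity where that ratio is 0.05 or less. Run candidates below it on fresh segments, always including nifedipine, and follow up flags by patch clamp.

Long exposures can also raise intracellular pH through ChR2, so measure pH if you need over 0.1 mW/mm². That guide comes from the aorta of one mouse line and may not transfer exactly to rats.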